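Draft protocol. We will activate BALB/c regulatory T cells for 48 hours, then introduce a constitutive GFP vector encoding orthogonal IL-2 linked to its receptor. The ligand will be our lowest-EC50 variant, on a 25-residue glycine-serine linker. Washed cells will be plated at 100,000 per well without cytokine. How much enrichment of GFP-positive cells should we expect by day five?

Comments. The design carries a measure of free-ligand activity over to a permanent fusion. There, avid binding may shorten the receptor's working life by prompting early uptake, an explanation that awaits testing.

Your chosen IL-2 may consequently give little or no enrichment, making the whole approach look ineffective. On narrow evidence from this mouse system, a much weaker ligand can maintain signaling where the potent one leaves cells close to starvation. Revise as follows.

1. Add attenuated, selective variants.
2. Combine each with CD25-derived and glycine-serine linkers spanning 15–26 residues.
3. Compare phospho-STAT5 with fed and starved controls at 15–18 hours after transduction and around day three.
4. Select on the ratio of day-five to day-one GFP-positive fractions, and confirm with Bcl-2 and dye dilution.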